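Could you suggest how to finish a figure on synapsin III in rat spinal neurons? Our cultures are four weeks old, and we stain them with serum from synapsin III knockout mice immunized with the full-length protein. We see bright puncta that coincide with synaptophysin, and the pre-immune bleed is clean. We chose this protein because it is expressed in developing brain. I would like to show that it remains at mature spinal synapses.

Start by measuring synapsins I, II and III in your four-week cultures. Expression in developing brain cannot establish what these neurons contain, and mature terminals are generally rich in I and II. Your mice could have made antibodies recognizing both despite expressing them. If III is scarce, those antibodies could produce every punctum, with the same synaptophysin overlap and clean pre-immune control.

1. Blot 25 µg of culture lysate beside young rat brain. Probe for each synapsin, with purified standards starting at 2–8 ng and adjusted to bracket the signals.
2. Assign the serum's bands using knockout mouse brain. A relative's band persists without III, weakens in that relative's heterozygote and disappears in its knockout.
3. Stain control rat cultures alongside verified knockdowns of each synapsin, keeping all settings identical. This shows which protein the puncta depend on, which blots cannot settle.
4. If a relative contributes, adsorb the serum against it and retest. If III is undetectable, look for a culture age that expresses it.

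For now, the legend should say only that the antiserum labels presynaptic terminals.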